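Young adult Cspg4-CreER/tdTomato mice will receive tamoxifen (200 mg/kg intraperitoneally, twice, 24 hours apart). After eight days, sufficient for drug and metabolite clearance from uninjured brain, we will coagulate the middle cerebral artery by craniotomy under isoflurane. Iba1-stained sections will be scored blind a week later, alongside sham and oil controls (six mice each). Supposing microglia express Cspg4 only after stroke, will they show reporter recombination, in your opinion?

Recombination requires CreER protein and an activating ligand in the same cell at the same time. During tamoxifen exposure, Cspg4-expressing oligodendrocyte precursors and mural cells will be permanently labelled. Microglia that switch on Cspg4 only after stroke will make CreER at least eight days after dosing, so the question is whether any ligand is then available.

Opening the blood-brain barrier might seem to undermine a clearance time taken from uninjured mice. However, tamoxifen and its active metabolites are lipophilic and already cross the intact barrier readily. Clearance from brain therefore implies that circulating levels are also low, and the injury comes only after that interval. A leaky barrier would have to raise a residual trace back to an effective concentration, which is unlikely when the barrier was not holding back a reservoir. Ligand-independent recombination is usually infrequent and would show in oil-treated stroke mice.

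The microscope, though, detects red fluorescence rather than recombined DNA. Iba1-positive microglia and macrophages around an infarct engulf dying labelled cells, accumulate autofluorescent material and wrap around labelled vessels. Some apparent double labelling could therefore occur with no microglial recombination whatever. Oil controls reveal autofluorescence but not engulfed tdTomato, since they have few labelled cells to engulf. Confocal stacks should separate these cases, because true reporter expression fills the nucleus, soma and processes, whereas ingested material is punctate and lysosomal.

Microglia should therefore show essentially no reporter recombination above the oil background, while precursors, their progeny and mural cells will be brightly labelled. The same result would appear if microglia never expressed Cspg4, so it would not argue against induction after stroke. Detecting that induction would require tamoxifen after the occlusion or direct detection of Cspg4 transcript.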